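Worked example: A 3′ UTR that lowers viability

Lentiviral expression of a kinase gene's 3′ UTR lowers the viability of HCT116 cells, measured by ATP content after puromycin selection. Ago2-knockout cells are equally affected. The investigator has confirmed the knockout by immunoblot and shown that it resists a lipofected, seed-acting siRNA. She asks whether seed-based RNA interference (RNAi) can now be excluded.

The control was lipofected, whereas the UTR is transcribed continuously from a vector. That difference matters because deleting Ago2 can abolish an siRNA's seed effect while sparing expressed shRNAs in the very same cells. The other Argonautes can repress seed-matched targets without cutting them.

The investigator should put two or more proven seed-acting shRNAs and a scrambled hairpin into comparable lentiviral vectors. She should use the same puromycin schedule and assay day, and verify expression. In each genotype, she then divides each shRNA's ATP signal by the scrambled signal, and the UTR's by the empty-vector signal.

Only if the shRNA ratios return to about one in the knockout does a persistently low UTR ratio argue against RNAi. Otherwise, she has shown just that the UTR does not need Ago2 in this line, and its mechanism stays open. She can then try another line, or delete further Argonautes while repeating the controls and monitoring Ago4.

Laboratories have not seen this discrepancy consistently. Test for it in your own cultures by assaying lipofected and expressed controls together.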